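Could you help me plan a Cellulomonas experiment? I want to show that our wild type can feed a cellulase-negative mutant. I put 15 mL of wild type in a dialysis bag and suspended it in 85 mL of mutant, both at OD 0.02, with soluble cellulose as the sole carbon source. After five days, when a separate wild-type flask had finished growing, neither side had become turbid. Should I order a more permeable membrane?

Change the strain ratio before buying anything. Matching the ODs hid the fact that most of your cells make no cellulase.

Count across all the connected liquid. The mutant fraction is f = DnVn / (DnVn + DpVp), where D is density, V is volume, n is the mutant and p is the producer. Yours is 0.85. The wild type bears the whole cost of the enzyme while mutants remove the sugar it needs to make more producing cells. That can halt both strains, and a leakier membrane would not remove the drain.

I would proceed in this order.

1. Put wild type outside and mutant in the bag. This gives f = 0.15 and is your best chance of showing feeding. Run the original arrangement alongside it.
2. Suspend a bag of wild type in sterile medium. Growth there, but none opposite mutants, points to suppression. Failure in both suggests dilution or a problem with the bag.
3. Incubate the mutant alone on cellulose to confirm that it needs the enzyme. Also repeat both pairings on glucose, which should support everyone.
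4. Since reversal also changes position, choose one arrangement and adjust inocula to give f of 0.1, 0.3, 0.5 and 0.85. Do this at low, usual and high cellulose concentrations.
5. Read each culture until it levels off, and keep the flat ones well beyond day five. Your wild-type flask cannot tell you when a slow mixture will finish.
6. Report total biomass, summing OD times volume, alongside mutant fitness, which is final fraction over starting fraction. Mutants can gain share in a culture that yields very little.

Treat collapse as a hypothesis for now. Around 80% non-producers can be enough for Bacillus on protein, but the evidence across species is mixed, and some mixtures eventually equal or exceed pure producers. Steps 4 and 5 will show how yours behaves.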